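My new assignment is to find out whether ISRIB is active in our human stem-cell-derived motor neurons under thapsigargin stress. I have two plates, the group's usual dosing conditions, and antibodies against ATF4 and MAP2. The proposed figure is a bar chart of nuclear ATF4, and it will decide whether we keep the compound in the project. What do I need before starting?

An ATF4 signal arises because stress leads to phosphorylation of eIF2α, which slows most translation while favoring production of ATF4. ISRIB ought to reverse both effects, but they can come apart. In cultured embryonic rat cortical neurons given 100 nM thapsigargin, 500 nM ISRIB brings back some protein synthesis and hardly touches ATF4. Not every lab gets that result, and it isn't established for human motor neurons, so I need to look at both outputs in ours.

I'll divide the wells among vehicle, stress alone and stress with ISRIB. For translation, I'll treat for five hours, label for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, then do the click reaction and image single neurons. Sister wells will be fixed at six hours for nuclear ATF4 in MAP2-positive cells.

If both signals move toward vehicle, ATF4 is tracking the drug here. If only translation does, the proposed chart would have made us drop an active compound. The figure gets two panels, and I'll recommend keeping ISRIB if synthesis recovers even partly.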